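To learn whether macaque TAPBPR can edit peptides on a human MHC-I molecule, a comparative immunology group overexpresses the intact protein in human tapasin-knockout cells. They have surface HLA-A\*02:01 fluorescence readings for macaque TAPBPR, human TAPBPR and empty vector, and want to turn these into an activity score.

As a rough model, write fluorescence as F = V + C + E, where V is the vector baseline, C is inferred chaperoning of nascent MHC-I, and E requires binding folded MHC-I. Subtracting V leaves C + E, so rescue cannot establish editing. Indeed, natively anchored human TN6 lacks that binding yet rescues.

To minimize C, fuse each luminal domain to the surface-reaching HLA-G transmembrane anchor. Verify that the human TN6 fusion gives F ≈ V. Then (macaque − V)/(human − V) approximates relative E. Transfer across species is uncertain, so check exchange with purified ectodomains, even without rescue.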